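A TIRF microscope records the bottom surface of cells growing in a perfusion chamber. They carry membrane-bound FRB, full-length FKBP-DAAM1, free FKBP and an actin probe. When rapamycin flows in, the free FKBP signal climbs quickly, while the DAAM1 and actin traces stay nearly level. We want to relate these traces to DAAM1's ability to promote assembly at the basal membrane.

Release DAAM1 from actin by perfusing 500 nM latrunculin A with 1 µM rapamycin for about 15–20 minutes. To see why, approximate added assembly as A = aN, where N counts recruited molecules and a is their individual activity. Retention on filaments keeps N near zero, so a level trace reveals nothing about a. Depolymerization permits capture and raises N, but latrunculin also blocks assembly. Therefore, once DAAM1 arrives and actin nodes form, flush with warm, latrunculin-free medium containing 1 µM rapamycin. Record immediately, comparing regrowth against a chamber pulsed without rapamycin.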